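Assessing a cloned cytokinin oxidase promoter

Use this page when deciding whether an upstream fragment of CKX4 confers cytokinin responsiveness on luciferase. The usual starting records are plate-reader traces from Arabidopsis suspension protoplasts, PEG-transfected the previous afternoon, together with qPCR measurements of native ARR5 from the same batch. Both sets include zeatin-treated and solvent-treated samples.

A quick verdict of "unresponsive fragment" could discard a working promoter. Next-day traces can lose most of their visible induction, apparently because luciferase builds up before treatment.

1. Inspect the qPCR first. Induced ARR5 shows that the cells perceive hormone, so bright, nearly overlapping traces may reflect masking. Dividing by starting values cannot remove it.
2. Make a fresh morning transfection and limit recovery to six hours at about 25°C. This matters most, because it keeps background low.
3. Split the cells into four or more wells per condition with 200 µM D-luciferin. Measure every five minutes for an hour to reveal any initial mismatch.
4. Apply trans-zeatin (1 µM final) or vehicle at seven hours. Continue measuring without delay, for up to ten hours, to capture early and late responses.
5. Compute post-dose areas under the curves. Their quotient gives fold induction, and their difference gives hormone-specific activity.
6. Before declaring the fragment negative, compare four-, six- and eight-hour recoveries with overnight. The optimum is not established across cultures, and weak responders may need eight.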